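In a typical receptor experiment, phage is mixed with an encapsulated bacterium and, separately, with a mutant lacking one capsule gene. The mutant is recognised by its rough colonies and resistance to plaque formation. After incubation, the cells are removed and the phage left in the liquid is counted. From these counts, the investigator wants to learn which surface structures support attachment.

A particle disappears from the liquid whichever structure holds it. The counts therefore give only total binding:

Percent adsorbed = 100 × (1 − free titre / time-matched cell-free titre).

Assigning that total to another receptor requires capsular binding to be zero. Roughness shows only that bulk capsule is gone, and missing plaques do not prove failed attachment. Even a ΔwcaJ mutant may retain large polysaccharide. Because slow binding accumulates, it can remove most phage in an hour while a similar-looking mutant removes almost none. It follows that you must vary the mutant, inspect what remains and follow time.

1. Take the wild type and at least two different capsule mutants. This matters most, since mutant choice can change the answer severalfold.
2. Extract about 10⁹ CFU of each with hot phenol and water. Remove protein and nucleic acid, precipitate with ethanol, remove lipopolysaccharide (LPS) by ultracentrifugation, and dialyse.
3. Run 12% SDS-PAGE with alcian blue staining, and silver-stain LPS separately. Compare size distributions, since rising LPS can conceal falling capsule in a total.
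4. At matched densities, follow adsorption through 60 minutes, including a 10-minute sample. Stop productive hosts before progeny appear.
5. Score spots separately from plaques, because haze may reflect enzyme activity.

Now combine the readings. Binding that grows only in mutants with large polymer points to that polymer. If a nonbinding mutant retains LPS and candidate proteins, those alone are probably insufficient. Binding without detectable polymer warrants testing another receptor with double mutants. Check assignments by complementation and neighbouring gene expression. Without a gel, state that residual capsule has not been excluded.

The supporting evidence is narrow and correlational, and laboratories' results differ. Alcian blue also stains other polymers, so test your own material with capsule antiserum or a specific depolymerase.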